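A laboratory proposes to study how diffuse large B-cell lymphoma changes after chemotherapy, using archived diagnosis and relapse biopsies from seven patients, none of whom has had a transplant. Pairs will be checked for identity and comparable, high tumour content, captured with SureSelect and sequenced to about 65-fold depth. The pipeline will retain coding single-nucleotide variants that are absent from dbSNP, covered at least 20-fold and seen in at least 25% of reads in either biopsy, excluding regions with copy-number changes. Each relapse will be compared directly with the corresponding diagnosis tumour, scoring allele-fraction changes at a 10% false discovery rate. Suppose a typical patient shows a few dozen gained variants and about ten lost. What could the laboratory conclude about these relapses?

There is no matched normal DNA, and dbSNP filtering will leave some rare inherited variants in the data. However, those variants are present in both biopsies, at about 50% of reads if heterozygous, whatever the tumour content. They therefore cancel in a direct comparison. At about 65-fold depth, sampling will very rarely make one appear absent, and no patient has donor DNA from a transplant. Copy-number changes are excluded. Copy-neutral loss of heterozygosity could shift a few, but in recognisable chromosomal blocks. Inherited variants mainly inflate the shared set and cannot plausibly explain dozens of gains.

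The laboratory could conclude that the relapses are genetically changed from the diagnosis tumours. Gains represent new mutations or expansion of previously rare subclones. Losses suggest that the relapse typically arose from an earlier ancestor or minor subclone lacking some mutations of the dominant diagnosis clone, which supports branching evolution. Allowing for roughly one false call in ten leaves that pattern intact, although it does not establish that chemotherapy caused the mutations or that they confer resistance.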